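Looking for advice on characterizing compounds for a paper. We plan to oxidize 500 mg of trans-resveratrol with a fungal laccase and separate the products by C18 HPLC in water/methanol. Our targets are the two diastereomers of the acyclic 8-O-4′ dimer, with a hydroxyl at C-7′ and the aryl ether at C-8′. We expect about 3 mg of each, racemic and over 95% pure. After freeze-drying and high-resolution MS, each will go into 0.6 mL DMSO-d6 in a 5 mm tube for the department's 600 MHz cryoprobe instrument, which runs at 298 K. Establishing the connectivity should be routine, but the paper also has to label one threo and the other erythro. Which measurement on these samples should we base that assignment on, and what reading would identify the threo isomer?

My first thought is the H-7′/H-8′ coupling, conventionally about 7 to 8 Hz for threo and 3 to 5 Hz for erythro. Three milligrams is ample, racemic material makes no difference in an achiral solvent, and any extra splitting from the hydroxyl can be resolved or decoupled. But the coupling reports rotamer populations, so I need to ask why the rule works.

It relies largely on the 7′ hydroxyl hydrogen bonding to the ether oxygen. With those oxygens held gauche, threo can place its two protons anti, whereas erythro has them gauche. In DMSO, that hydroxyl is surrounded by a much stronger acceptor than an aryl ether. It should bond mainly to solvent, releasing the central bond to populate other rotamers. Erythro can then place its aryl groups anti, which also puts its protons anti. The two couplings risk converging, and I would not trust the order of a small difference.

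Could another measurement in the same tubes rescue this? NOEs and carbon-proton couplings would be averaged over the same rotamers, and chemical shift rules from arylglycerol neolignans need not transfer to a 1,2-diarylethane. Restoring the conformational preference is more direct. Chloroform would do that best, but is unlikely to dissolve a dimer with so many free phenols. Acetonitrile competes far less than DMSO and should dissolve enough for a cryoprobe proton spectrum. Since DMSO is hard to remove, that spectrum should come first.

I would base the assignment on ³J(H-7′,H-8′) measured on a small portion of each dried isomer in dry CD3CN, keeping DMSO-d6 for connectivity. Threo is the one with the clearly larger coupling, typically near 7 to 8 Hz against about 5 Hz or less, and I would be fairly confident given that separation. If they differ by less than about 2 Hz, I would methylate the phenols and remeasure in CDCl3 before labeling either.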